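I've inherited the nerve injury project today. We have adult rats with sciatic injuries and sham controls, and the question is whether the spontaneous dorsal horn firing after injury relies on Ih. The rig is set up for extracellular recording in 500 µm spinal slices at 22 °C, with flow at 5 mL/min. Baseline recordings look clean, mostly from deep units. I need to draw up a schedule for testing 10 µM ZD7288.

My first instinct is a 15-minute application, since the bath turns over quickly. But that only tells me when the drug reaches the chamber. Deep in a cool, thick slice, nearly complete block can take 70–90 minutes. If I stop early, I could dismiss Ih while much of it is still flowing. Waiting for a steady firing rate won't protect me either, because cells can fire through partial block.

So I should time the current itself. I'll voltage-clamp a few deep neurons under our exact conditions, stepping from −60 to −130 mV for 1.5 seconds before and throughout application. Steady-state minus instantaneous current gives me I. I'll plot 1 − I(t)/I(baseline) and pick a time on the plateau near full block. I want this for injured and sham tissue, particularly as the 70–90 minute figure comes from sparse evidence.

Until then, I'll plan on 130 minutes per slice. Minutes 0–10 are baseline. During minutes 10–40, I'll apply 5 µM NBQX and 20 µM picrotoxin, taking 35–40 as control. I expect most irregular units to quieten here, and without this stage I could mistake lost input for an intrinsic effect. ZD7288 joins the blockers from minute 40 to 130, and I'll count spikes during 125–130.

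I'll call a unit inhibited if it ends at one fifth of control or lower. Regular units get their own analysis, defined by interval standard deviation over mean below 0.5, using burst onsets for bursters.

Two hours is long enough to lose a cell, so I need waveform checks throughout and vehicle recordings of equal length in both groups. Such a long exposure may also affect other channels and transmitter release, so I'll describe silencing as support for Ih dependence. If time gets tight, I'll run fewer slices per day and keep the full exposure.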